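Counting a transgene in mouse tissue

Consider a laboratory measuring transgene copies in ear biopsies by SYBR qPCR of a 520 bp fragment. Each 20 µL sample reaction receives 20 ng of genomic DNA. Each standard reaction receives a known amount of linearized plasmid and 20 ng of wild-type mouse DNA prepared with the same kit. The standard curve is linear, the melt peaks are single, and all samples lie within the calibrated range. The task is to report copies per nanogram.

Long-amplicon SYBR assays can overestimate copies when standards contain so little total DNA that they amplify less efficiently than samples. The remedy in that case is about 0.05 ng/µL of non-target DNA in the master mix. Here, however, standards and samples already share 1 ng/µL of mouse DNA, so neither is DNA-poor and a supplement is unnecessary. The ordinary calculation applies. Fit Cq against log10 copies for the standards, calculate each sample as 10^((Cq − intercept)/slope), and divide by 20 to obtain copies per nanogram.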